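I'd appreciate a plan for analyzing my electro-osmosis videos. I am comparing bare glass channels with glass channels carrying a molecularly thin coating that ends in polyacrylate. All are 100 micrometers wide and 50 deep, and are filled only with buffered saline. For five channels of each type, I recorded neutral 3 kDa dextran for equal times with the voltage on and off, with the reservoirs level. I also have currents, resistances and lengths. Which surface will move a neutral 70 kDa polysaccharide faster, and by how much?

Videos like yours arise because the field pulls on counterions beside a charged surface, those ions drag the liquid, and the liquid carries the neutral dye. The dye reports the liquid's speed as long as nothing holds it back or restricts it to particular flow paths.

That condition can fail when a gel fills the channel, even at 2% polymer. Large tracers may lag behind small ones in crosslinked gelatin and overtake them when an anionic polymer is included. The evidence is limited and mixed, so check several sizes if you ever move to gels.

Your channels contain only saline, and their depth is thousands of times the size of either molecule. The thin coating changes the wall charge but puts no network across the flow. Both molecules should travel with the liquid, so your single tracer is sufficient.

1. Locate the dye front at half its plateau intensity in each frame, and fit position against time to obtain v_on and v_off.
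2. Calculate the field in each channel as E = IR/L, using its own current, resistance and length.
3. Find the mobility from μ = (v_on − v_off)/E. The subtraction allows for movement that occurs without the field.
4. Calculate the mean and standard error for each surface, treating the five channels as the replicates.
5. Divide the coated mean by the bare mean and attach a confidence interval. If it excludes one, the surface with higher mobility is the faster choice at a given field.
6. Estimate the polysaccharide's travel time over a distance d as t = d/(μE), using the same saline.

You can report these values as electro-osmotic mobilities of the fluid and apply the ratio directly to your 70 kDa cargo. It will diffuse less than the small dextran, but its average drift speed should be the same.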